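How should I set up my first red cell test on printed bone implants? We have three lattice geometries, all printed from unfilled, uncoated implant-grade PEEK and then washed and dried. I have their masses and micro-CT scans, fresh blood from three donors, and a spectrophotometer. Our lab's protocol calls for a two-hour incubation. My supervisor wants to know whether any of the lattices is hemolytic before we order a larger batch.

Your lab's two-hour protocol suits these samples. The thing to settle first with any bone scaffold is whether it reacts with the liquid. Soluble ceramics go on releasing ions and shifting the pH, and an early pass can conceal heavy lysis a day later. With such a ceramic, even as a filler, you would test at both one hour and 24 hours against controls of the same age. Your PEEK has no filler or coating and is stable in buffer, so that reason for extending the test does not apply.

1. Wash each donor's red cells and suspend them in sterile phosphate-buffered saline at the concentration your protocol specifies.
2. Prepare three tubes per geometry for each donor. Keep the scaffold mass and suspension volume constant, since unequal loading would spoil the comparison, and make sure the liquid fills the pores.
3. Put the same quantity of cells in saline for the negative control and in water for the positive control, at the same final volume. Make a blank for each geometry with a lattice and buffer only.
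4. Hold all the tubes at 37 °C for two hours.
5. Pellet the cells, transfer the supernatant, and spin it again to remove any printing debris.
6. Subtract the absorbance at 700 nm from that at 541 nm, then subtract the corresponding blank. Call the result A.
7. Calculate hemolysis (%) = 100 × (A_sample − A_negative)/(A_positive − A_negative), using each donor's own controls.

By convention, a value under 2% is non-hemolytic and one over 5% is hemolytic. If the saline supernatant is noticeably red, start again with fresher cells. Otherwise, report each geometry's result along with the incubation time, and use those figures to decide on your order.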